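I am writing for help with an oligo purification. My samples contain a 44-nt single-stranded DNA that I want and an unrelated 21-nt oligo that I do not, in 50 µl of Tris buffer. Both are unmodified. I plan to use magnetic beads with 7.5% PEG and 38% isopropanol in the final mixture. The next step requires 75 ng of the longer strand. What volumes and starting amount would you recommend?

Raise the isopropanol to 48% before anything else. Short strands need more alcohol to bind SPRI beads than one might guess, and at 38% you would lose nearly nine-tenths of your 44-mer. At 48%, expect to keep about three-quarters of it while only a few percent of the 21-mer binds.

To hold PEG at 7.5%, divide your sample volume by (0.625 − 0.48), giving a total of 345 µl. Bead suspension containing 20% PEG and 2.5 M NaCl should supply 37.5% of that, or 129 µl. Pure isopropanol supplies 48%, or 166 µl. Simply adding alcohol to your old recipe would dilute the PEG.

Your input is the required amount divided by fractional recovery, so 75 ng calls for about 100 ng of the 44-mer. Allow a little extra.

Recovery can shift with the bead formulation and in mixtures. Run each oligo by itself at 45%, 48% and 51%, and quantify what goes in and comes out with a fluorometer. Finally, confirm by electrophoresis that the purified mixture has lost its lower band.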